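A floppy enzyme loop can settle differently in every crystal. Software that finds bound molecules by looking for departures from the average crystal then flags the loop again and again, until false binding events swamp the real ones.

In malaria parasites, attempts to disrupt a dispensable gene sometimes fail because of the construct or locus. Repeating the attempt repeats the problem, and calling each failure an essential gene inflates the total. Both screens mistake their own routine errors for rare discoveries.

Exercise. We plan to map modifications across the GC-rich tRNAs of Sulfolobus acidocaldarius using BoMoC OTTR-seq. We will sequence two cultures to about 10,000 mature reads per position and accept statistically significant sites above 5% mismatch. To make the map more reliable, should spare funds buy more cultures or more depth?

Solution. Thousands of unmodified positions each have a chance to stand out, as the loops do. Like a faulty construct, a noisy position misbehaves in every replicate, and extra depth only makes it more significant. Either purchase would lend confidence to an inflated map.

Change the calling rule before spending anything. With this protocol, apparently unmodified G and C often exceed 5%, even while passing a test against their own base's background. Set that background at each base's 75th-percentile rate and require adjusted p < 0.05. Then reserve high confidence for rates above 10% at G/C or above 5% at A/U, and label other significant sites moderate-confidence.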